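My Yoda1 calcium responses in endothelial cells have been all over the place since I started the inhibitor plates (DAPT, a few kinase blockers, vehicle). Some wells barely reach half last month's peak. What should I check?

Check first whether the vehicle wells are low too. If they are, my best bet is Yoda1 delivery, because it precipitates readily and can sit diluted for longer while you set up inhibitor plates. Use a fresh aliquot, dilute it just before addition, and match total DMSO everywhere, ideally at 0.2% or less.

Next, consider the added handling. Preincubation gives dye time to leak, and extra washes lift or mechanically stimulate cells. Keep temperature and the interval from loading to reading constant, inspect the monolayers, and compare passage and confluence with last month's.

If the low wells follow particular compounds, you may have real inhibition, toxicity or optical interference, since some kinase inhibitors fluoresce. Look at raw baselines and read the compounds without cells. DAPT at 10 µM can itself modestly reduce Yoda1 calcium entry, so compare it with vehicle on the same plate, though it is unlikely to halve the response alone. Low wells that follow position or read order suggest evaporation, dispensing or timing.

One plate should sort out most of this. Compare old and fresh Yoda1 under your original protocol and a mock inhibitor incubation, with four to six scattered wells each, then finish with 2 to 5 µM ionomycin. Weak ionomycin responses implicate the dye or cells, while normal ones point to Yoda1 or Piezo1. If fresh Yoda1 stays weak under the original protocol, thaw an earlier passage.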